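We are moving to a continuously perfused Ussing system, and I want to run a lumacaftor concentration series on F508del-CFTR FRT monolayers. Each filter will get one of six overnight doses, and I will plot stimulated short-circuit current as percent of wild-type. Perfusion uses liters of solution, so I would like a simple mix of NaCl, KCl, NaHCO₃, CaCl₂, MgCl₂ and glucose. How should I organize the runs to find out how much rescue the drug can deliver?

Most people would fill every reservoir with that simple mix and trust the wild-type filters to cancel any influence of the solution. However, your mix has no phosphate. Under that condition, lumacaftor-rescued F508del-CFTR gives about a quarter to two-fifths of the stimulated current it gives with phosphate. Wild-type current is not detectably affected, so the shortfall should carry straight into your plot and make the drug look weak.

I would organize it this way.

1. Prepare the perfusate as Krebs-Ringer containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. This is the change that matters most. The salts supply about 4.9 mM potassium, so allow for that when deciding on KCl, and check the pH once the solution is warm and gassed.
2. Keep sodium in the apical line, including any low-chloride solution you use to impose a gradient. The effect probably involves sodium-coupled uptake of phosphate.
3. Spread the doses across recording days, with vehicle and wild-type filters each day.
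4. Wait for a steady baseline, stimulate all filters identically, and add CFTRinh-172 at the plateau. Use the inhibited current as your readout.
5. To see how much the solution matters on your rig, run extra top-dose filters in parallel with and without the phosphate salts, matching potassium, chloride and pH. More inhibitor-sensitive current with phosphate shows that your readout depends on it.
6. For each dose, calculate 100 × mutant current ÷ wild-type current from the same perfusate, and show the vehicle value too. Put the recipe in the legend, because the plateau describes rescue in that buffer and need not be the greatest current possible.

Do not merge in phosphate-free pilot points by multiplying them by a fixed factor. Run those doses again with phosphate, and fit the curve to the new measurements.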